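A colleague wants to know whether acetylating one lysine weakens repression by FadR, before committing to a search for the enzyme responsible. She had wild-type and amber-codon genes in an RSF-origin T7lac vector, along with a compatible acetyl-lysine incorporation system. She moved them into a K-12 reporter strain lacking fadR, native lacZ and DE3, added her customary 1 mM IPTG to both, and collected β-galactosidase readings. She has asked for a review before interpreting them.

Most reviewers would first tell her to reclone both genes, reasoning that without T7 polymerase she has at best a fixed leak. That advice is premature. Such plasmids can respond to IPTG in a non-DE3 host and can exceed a regulator's native abundance.

The real weakness is the shared dose. Amber suppression usually lowers yield, so weaker repression could simply mean less repressor. IPTG may let her correct that with the constructs she has.

She should grow each strain at 0, 3, 5, 10, 15, 100 and 1000 µM, collect at OD600 0.6, and immunoblot with normalization to total protein. She should then repeat the assay at doses giving equal bands, with empty vector at both. Wild type may need only low-micromolar inducer while the acetylated form needs far more.

Support for this approach is limited, so her own blot must confirm the response. An early amber codon may leave nothing detectable, and a glutamine mimic would need separate validation. Only a difference between proteins of similar abundance would justify the enzyme search.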